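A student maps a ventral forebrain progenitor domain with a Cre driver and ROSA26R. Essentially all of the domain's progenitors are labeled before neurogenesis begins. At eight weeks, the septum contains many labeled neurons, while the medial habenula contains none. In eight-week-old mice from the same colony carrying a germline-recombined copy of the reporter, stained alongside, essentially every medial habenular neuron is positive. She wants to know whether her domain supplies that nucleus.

**What would a hasty verdict of "uninterpretable" get wrong?** It would discard a sound negative. Blanks mislead when recombination is weak or late, or when descendants fail to express the reporter.

**Could either apply here?** Her progenitors recombined early and thoroughly. Labs report mixed results on ROSA26R's neuronal coverage, so check for local validation. Her germline-recombined mice provide it for these neurons at this age.

**What should she conclude?** She can read the map as usual, without another reporter. The domain makes no appreciable contribution to medial habenular neurons at eight weeks.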